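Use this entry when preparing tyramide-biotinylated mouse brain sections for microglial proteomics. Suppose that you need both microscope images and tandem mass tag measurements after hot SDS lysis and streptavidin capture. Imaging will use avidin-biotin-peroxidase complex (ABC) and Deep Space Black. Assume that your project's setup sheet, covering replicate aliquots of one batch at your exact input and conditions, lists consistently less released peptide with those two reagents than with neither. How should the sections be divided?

1. Reserve unstained sections for every proteomics replicate. Excluding stained tissue can waste samples when interference is merely presumed, since large brain pools can give similar profiles after this stain and hot SDS lysis. Your setup sheet already shows lower recovery under your own conditions, so the customary separation is right and needs no further testing.

2. Take a few spare sections from each group after biotinylation and quenching. Include the no-primary control, so that the images show background as well as specific labeling.

3. Stain only those spares. Apply ABC, at 10 µL of each component per mL PBS, for 30 minutes, followed by Deep Space Black at 2 µL per 0.5 mL buffer. Wash three times for 10 minutes between steps to remove unbound reagent, then mount them.

4. Lyse the unstained pools alike and capture equal protein inputs, so that handling is comparable between groups.

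5. Wash the beads, digest with trypsin and give each unstained replicate its own randomized channel.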